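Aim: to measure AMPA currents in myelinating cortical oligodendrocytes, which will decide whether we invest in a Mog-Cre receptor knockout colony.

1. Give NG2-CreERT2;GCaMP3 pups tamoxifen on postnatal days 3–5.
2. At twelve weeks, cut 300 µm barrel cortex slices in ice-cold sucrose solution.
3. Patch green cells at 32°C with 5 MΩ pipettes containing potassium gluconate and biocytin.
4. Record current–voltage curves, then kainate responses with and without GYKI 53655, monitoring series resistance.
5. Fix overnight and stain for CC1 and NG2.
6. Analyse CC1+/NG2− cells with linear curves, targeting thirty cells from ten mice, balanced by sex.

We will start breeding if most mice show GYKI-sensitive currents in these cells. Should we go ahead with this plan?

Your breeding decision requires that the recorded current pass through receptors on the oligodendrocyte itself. Before the pharmacology matters, though, that cell must be a myelinating one. What establishes this? CC1 staining, loss of NG2 and a linear curve all appear before sheaths form, so you are relying on the visibly green cells being representative of an adult, largely mature population.

That sounds reasonable, and only experimental findings suggest otherwise. Native GCaMP3 dims with maturation, so patching by fluorescence tends to miss myelinating cells. Those that pass your criteria are probably still premyelinating, even at twelve weeks. The cause is unknown and the evidence is confined to this reporter, but convincing GYKI-sensitive currents could tell you nothing about the stage your knockout is meant to test.

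I would hold off on breeding and make two changes. Use a reporter verified to stay bright in myelinating cells, and analyse only cells whose biocytin-filled processes are continuous with sheaths positive for myelin basic protein. Trace them in confocal sections about 0.3 µm apart, since nearby myelin can mimic overlap in projections.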